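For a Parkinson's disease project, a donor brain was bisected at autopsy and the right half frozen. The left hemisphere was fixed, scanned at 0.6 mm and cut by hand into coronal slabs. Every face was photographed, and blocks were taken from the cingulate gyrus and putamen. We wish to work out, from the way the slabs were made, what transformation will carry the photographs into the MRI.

The transformation must represent whatever happened between scanning and photography. When two joined hemispheres are cut, they can apparently slide past each other, creating a depth discontinuity that calls for two masked fits and a blend. Here only one hemisphere was scanned and cut. No such relative motion exists, so the usual single, gently curved surface is appropriate, even for the cingulate block.

Placement on the board contributes a rotation and translation, so begin with a rigid search. Overall compression adds a 3D affine term A. Knife wander and tissue bending add a smooth residual, giving T(x) = A(x) + Σ c_k φ(‖x − x_k‖), where φ is Gaussian and the x_k are about 32 evenly spread control points.

Estimate these terms in order by matching MIND neighborhood descriptors between the downsampled grayscale photograph and resampled MRI. Solve for the in-plane components of c_k first, and then for all three together, with depth bounds generous enough for about 7 mm. Check the gray-white overlay, Jacobian and independent landmarks, and read both blocks' coordinates from this one mapping.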